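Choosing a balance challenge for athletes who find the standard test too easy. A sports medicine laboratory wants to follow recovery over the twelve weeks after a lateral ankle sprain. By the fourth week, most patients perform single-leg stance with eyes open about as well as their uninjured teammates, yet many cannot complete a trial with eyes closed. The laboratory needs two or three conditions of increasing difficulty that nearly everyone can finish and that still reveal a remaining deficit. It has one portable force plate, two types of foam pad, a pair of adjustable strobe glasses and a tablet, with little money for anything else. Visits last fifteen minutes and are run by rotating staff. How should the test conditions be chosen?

I would use three single-leg conditions with eyes open, combining foam and strobe to fill the gap between normal vision and eyes closed:

1. Use the bare plate with normal vision as the reference.
2. Add the strobe at a fairly fast setting, about 0.1 seconds clear and 0.1 seconds dark, which may expose reliance on vision.
3. Keep that setting and add the firmer foam.

Grade difficulty with the foam, because higher strobe levels block more vision but also flicker more slowly, and often add little sway. Faster flicker may also reveal chronic ankle instability better, though that is uncertain and may not hold for recent sprains.

Pilot these on eight to ten patients around week four, plus a few teammates. Keep conditions that about 90% of patients finish and that best separate the groups. If the third is too hard, use foam alone. If it is too easy, try the softer pad. Confirm the difficulty order in both groups, then fix the settings for all twelve weeks.

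Run three 15-second trials per condition on the injured leg, barefoot with hands on hips, with one practice per condition and 20-second rests. This takes under ten minutes. Use mean center-of-pressure velocity and record touchdowns, comparing against teammates tested on the same schedule, because practice improves scores and the other leg can also be affected.

Put a script and stopping rules on the tablet, mark the foot position, and zero the plate with the foam on. Screen for photosensitive epilepsy, migraine and recent concussion, using foam alone for anyone affected.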